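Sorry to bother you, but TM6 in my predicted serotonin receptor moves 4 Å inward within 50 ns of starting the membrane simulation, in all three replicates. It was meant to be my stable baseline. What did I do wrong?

You probably did nothing wrong. Most likely the prediction started in an active-like state, and TM6 is closing because no G protein is holding it open. Even an agonist alone often cannot prevent this, although 50 ns is quick and may indicate a partly active or strained starting model.

To check, compare your first and last frames with active and inactive serotonin receptor structures, using the Cα distance between residues 3.50 and 6.34 and the NPxxY conformation. Movement toward the inactive structure with intact helices supports this explanation. If you gave AlphaFold 3 the full sequence, also look for the C-terminal tail inside the G protein cavity of the untrimmed model. Even a low-confidence tail may prop TM6 open, and deleting it afterward leaves that opening. If it is there, predict again with the sequence cut just after helix 8 and recheck TM6.

For an inactive baseline, rebuild from an inactive template or take the GPCRdb inactive model. For an active one, include the agonist and the appropriate G protein or mini-G. Weak backbone restraints on the cytoplasmic helix ends are a cheaper fallback, provided you are not measuring their motion.

If TM6 instead kinks or overshoots the inactive position, look at ICL3. This loop is often long and poorly predicted, and too short a replacement can pull TM6 inward. Lengthen the linker or leave the ends separate and capped.

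If the movement happens just as restraints come off, suspect equilibration. Check that the intracellular cavity is hydrated, then release the restraints gradually over 20 to 50 ns. Keep your existing runs, since a shared, inactive-like plateau may itself be a usable baseline.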